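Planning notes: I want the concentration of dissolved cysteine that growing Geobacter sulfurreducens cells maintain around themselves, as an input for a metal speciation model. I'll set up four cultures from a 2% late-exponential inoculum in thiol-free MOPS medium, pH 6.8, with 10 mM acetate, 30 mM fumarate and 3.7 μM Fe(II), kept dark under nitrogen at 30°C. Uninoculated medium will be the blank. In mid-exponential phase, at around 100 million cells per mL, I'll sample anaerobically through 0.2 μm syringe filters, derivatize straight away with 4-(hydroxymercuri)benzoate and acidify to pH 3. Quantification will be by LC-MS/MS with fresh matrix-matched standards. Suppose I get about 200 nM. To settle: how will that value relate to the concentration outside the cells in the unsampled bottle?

Filtration removes cells while passing dissolved cysteine, and immediate derivatization protects the thiol from oxidation. Could lysed cells inflate the reading? Anything released before sampling is really in the medium and belongs in the model, so only breakage on the filter matters. At roughly 0.5 fL each, the cells occupy about 0.005% of the culture. Assuming a few hundred micromolar internal cysteine, even complete rupture would add only around 10–20 nM, and gentle filtration releases a fraction of that.

The measured 200 nM should therefore closely match the bottle's extracellular concentration at mid-exponential phase. I'll enter it as total dissolved reduced cysteine and let the model calculate protonation and metal binding.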